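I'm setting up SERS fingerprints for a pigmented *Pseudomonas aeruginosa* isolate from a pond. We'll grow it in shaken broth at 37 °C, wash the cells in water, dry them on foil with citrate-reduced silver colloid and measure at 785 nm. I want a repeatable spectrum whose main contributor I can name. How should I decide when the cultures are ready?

Your cells will be intact when washed but mostly dead when measured. Where preparation injures cells in between, their internal chemistry can enter the signal, and the appearance of the culture says little about it. Here drying apparently lets that material onto the silver. Judging readiness by eye could give you pigment one day and nucleobases the next, with both reported as purines.

Washed cells can yield a spectrum dominated by pyocyanin. In one strain this happens at 6 hours, but not at 3 hours or in blue-green 24-hour cultures. Other isolates can give nucleobase bands, so establish your own schedule.

Start at optical density 0.15 and sample at those three times. Adjust each harvest to 0.3, confirming by plating. Wash the cells from 1 mL three times, add 80 µL of colloid, and dry 10 µL drops for 90–180 minutes. Collect triplicates on three separate days, compare them with both pyocyanin and nucleobase standards, and adopt the time that most consistently shows the features you need.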